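Until enough time has passed, a slow response and no response look alike. Certain mutant mice have few uterine glands and respond weakly to progesterone. The implantation signal LIF fails in them on the standard day, because the uterus isn't ready, but can succeed a day later.

Similarly, some cancer cell lines appear untouched by an inhibitor of the enzyme MTAP after six days, when a known sensitive line has responded. By twelve days they too are strongly inhibited, possibly having compensated only temporarily. The mechanisms differ, but each deadline was set by a faster case.

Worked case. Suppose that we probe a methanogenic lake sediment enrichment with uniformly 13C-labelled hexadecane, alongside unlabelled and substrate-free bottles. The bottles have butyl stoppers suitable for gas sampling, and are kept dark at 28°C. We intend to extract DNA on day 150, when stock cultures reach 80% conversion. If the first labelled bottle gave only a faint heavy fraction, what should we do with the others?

The stocks that define this schedule have been eating something different from the test bottles, and a negative judged on another's schedule may only be premature. The stocks correspond to the normal mice or the fast cell line. Extracting the remaining labelled bottles at once could destroy cultures that are about to succeed, and leave their degraders unidentified.

Fully labelled hexadecane can delay methanogenic degradation by a month or two. The usual isotope effect of a few percent gives no warning of this, and its cause is unknown.

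Keep those bottles sealed and follow their methane, allowing until about day 300. Subtract the substrate-free value, and harvest at 80% of the theoretical 12.25 moles per mole of hexadecane. If repeated sampling isn't feasible, take them near days 210 and 255, and measure conversion then. Compare their gradients with controls harvested at the same conversion, even if those were months younger.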